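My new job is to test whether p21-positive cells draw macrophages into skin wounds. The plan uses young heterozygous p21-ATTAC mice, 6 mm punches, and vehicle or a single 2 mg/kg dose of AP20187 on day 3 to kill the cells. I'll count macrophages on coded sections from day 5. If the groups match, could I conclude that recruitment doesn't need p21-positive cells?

Biased counting is the obvious objection, but the slides will be coded.

What bothers me is inferring "unnecessary" from a removal that nobody will measure. Whatever an intervention fails to touch carries on, and the outcome looks normal. I remember that plasmids electroporated from the adult mouse brain's ventricle reach almost none of the stem cells that form spheres in culture, probably because delivery favours other cells. Normal sphere growth afterwards says little about the gene being tested.

In my wounds, surviving cells could keep calling macrophages in, or the call could have gone out before the injection. Matching counts would be inconclusive, and I could discard a real signal.

What's known concerns closure, and even there labs differ, so for recruitment this is a suspicion to test. One such dose can delay closure in homozygotes without affecting heterozygotes, which probably make too little of the killing caspase. And wound-edge cells start translating stored p21 mRNA by about 90 minutes, with their main contribution apparently coming early.

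I'll ask for qPCR-confirmed homozygotes in both arms and inject just before the punch. At 24 hours I'll stain for p21 protein, since even intact skin has the mRNA, and tally dermis and epidermis apart. I'll follow macrophages and closure through days 1–3, and draw conclusions only about populations that actually shrink.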